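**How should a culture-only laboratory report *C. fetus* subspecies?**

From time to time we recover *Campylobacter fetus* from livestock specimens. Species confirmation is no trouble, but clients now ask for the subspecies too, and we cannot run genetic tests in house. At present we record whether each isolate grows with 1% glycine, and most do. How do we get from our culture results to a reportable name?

**Best answer**

Find the highest glycine concentration each isolate tolerates, and reserve the name *fetus* for those growing above 1.1%. Your current positives are unresolved because *venerealis* can also grow at 1.0 or 1.1%.

A sensible, though unvalidated, range is 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v). Weigh carefully and include blood in the total volume, since the closest levels differ by just 1 g/L. Inoculate two plates per level from a McFarland 1 suspension, then read after about three microaerobic days at 36–37°C. Also test selenite reduction and H2S production in cysteine medium.

| Grows above 1.1% | Both reactions | Presumptive name |
|---|---|---|
| Yes | Positive | Subsp. *fetus* |
| No | Positive | Subsp. *venerealis* biovar intermedius |
| No | Negative | Classical subsp. *venerealis* |

Notice that glycine alone distinguishes the first two rows. Support for the threshold is still slim, and mistakes can go either way. Verify that genotyped representatives of every row grow without glycine and that only *fetus* passes 1.1%. Repeat ambiguous patterns, and obtain outside genetic typing for presumptive *venerealis* or anything affecting breeding certification.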